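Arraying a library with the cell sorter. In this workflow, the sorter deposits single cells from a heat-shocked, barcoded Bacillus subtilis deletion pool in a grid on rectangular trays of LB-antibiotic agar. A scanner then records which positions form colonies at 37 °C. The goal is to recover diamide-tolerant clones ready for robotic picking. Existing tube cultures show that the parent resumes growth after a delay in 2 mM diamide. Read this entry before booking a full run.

1. Book a short dose-finding run first. Trays poured at the tube concentration may all stay blank. Diamide is spent as it reacts with thiols, so a suspension can probably clear it, while a sorted cell keeps receiving more from the surrounding gel.
2. Make trays with 0, 50, 100, 200, 300 and 400 µM diamide. The working level may be about tenfold below the liquid one, and its margins are tight. Half as much can allow poorly tolerant growth, and twice as much can stop everything.
3. Add diamide to cooled agar and use the trays promptly, because heat and light degrade it.
4. Keep the heat shock, antibiotic, sorter settings and spacing of the full run. The suggested range comes from spread plating, so only this check will show whether it suits sorted cells.
5. Sort both pool and parent, with enough positions to catch rare clones. At 40 hours, adopt a level that suppresses the parent but leaves clear pool colonies.
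6. If only the untreated tray grows, reduce the concentration. Waiting longer invites spontaneous mutants.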